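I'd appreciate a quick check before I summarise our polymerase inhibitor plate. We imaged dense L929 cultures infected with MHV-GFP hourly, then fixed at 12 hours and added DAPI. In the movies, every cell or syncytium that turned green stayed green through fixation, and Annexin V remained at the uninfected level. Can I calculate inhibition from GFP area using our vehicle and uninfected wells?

Hastily counting dark nuclear clusters as infected could inflate your result by including healthy, crowded cells. Searching for them matters later in infection, around a day, when dying syncytia can lose GFP yet remain attached. Your movies show that fluorescence persisted until fixation, with no added death, so that loss had not begun.

Use GFP area as planned. Set the threshold from uninfected wells, normalise to imaged area and calculate 100 × (vehicle − treated) / (vehicle − uninfected) from same-plate means. Include nuclear counts to show whether treatment preserved the cells.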